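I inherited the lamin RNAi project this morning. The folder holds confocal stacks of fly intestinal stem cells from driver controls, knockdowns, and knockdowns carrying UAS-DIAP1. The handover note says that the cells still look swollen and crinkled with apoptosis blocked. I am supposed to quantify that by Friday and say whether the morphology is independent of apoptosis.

A quick "still abnormal, so independent" would blame the RNAi for what DIAP1 may do itself. It can enlarge these cells, and larger cells are more crinkled in any genotype. Evidence is slim, so I need DIAP1-only flies, aged alongside the others, to check. Only swelling beyond theirs counts, and equal swelling leaves me undecided. Then I'll plot 4π × area/perimeter² against area. If they're related, I'll compare gut medians from similarly sized cells, testing the combination against DIAP1 alone for persistence and RNAi alone for rescue. Friday's answer will be provisional.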